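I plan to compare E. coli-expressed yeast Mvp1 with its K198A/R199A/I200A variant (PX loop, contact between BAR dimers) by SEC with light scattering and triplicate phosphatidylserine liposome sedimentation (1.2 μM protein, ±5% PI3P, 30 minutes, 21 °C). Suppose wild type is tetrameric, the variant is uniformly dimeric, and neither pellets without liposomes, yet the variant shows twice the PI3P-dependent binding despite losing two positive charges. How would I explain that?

Sedimentation measures how much protein travels with the liposomes, which depends on both the strength and the accessibility of its lipid-binding surfaces. In a SNX-BAR protein, the PX domain recognises PI3P, while the concave face of the BAR dimer contacts acidic lipids. A dimer therefore already has everything it needs to bind. Joining two dimers could strengthen binding if those surfaces stay exposed, or weaken it if they become buried.

Light scattering shows that the substitutions break the contact between dimers while leaving the dimer intact. The extra protein in the pellet is unlikely to be simple aggregate, because the variant is a uniform species, stays soluble without liposomes and responds to PI3P.

Removing a lysine and an arginine should, if anything, weaken attraction to phosphatidylserine and PI3P. That effect runs opposite to your result, so something must be outweighing it. Likewise, if some wild-type tetramer dissociates at 1.2 μM, the two proteins would become more alike, narrowing the difference.

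The best explanation is that the tetramer is autoinhibited. The 198–200 loop helps hold two dimers together in an arrangement that masks or constrains their membrane-binding surfaces. Wild type must pay the energetic cost of opening or dissociating before it can bind fully, whereas the variant is already open. The gain in accessibility exceeds any loss of electrostatic attraction. Retained PI3P dependence also shows that these three side chains are not essential for recognising the headgroup.

The twofold increase describes the amount bound under these conditions and need not equal a twofold change in affinity. You can report that disrupting the PX-mediated contact releases dimers and enhances PI3P-dependent binding, supporting a model in which tetramerisation restrains Mvp1's association with membranes.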